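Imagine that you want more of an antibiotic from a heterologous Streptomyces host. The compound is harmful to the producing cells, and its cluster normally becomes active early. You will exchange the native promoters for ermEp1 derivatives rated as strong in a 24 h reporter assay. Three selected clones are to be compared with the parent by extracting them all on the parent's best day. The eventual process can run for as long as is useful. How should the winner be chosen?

1. Why might the planned extraction pick the wrong strain?

Strength at 24 h establishes neither the onset nor the duration of production. These promoters can make production begin later and last longer, so a good clone may trail on the parent's best day. This is known from a few pamamycin-producing Streptomyces albus clones and is a risk to check in other producers.

2. Would late product prove that the promoters switch on late?

No, it would not. The cause of such delays is unknown. Transcription might start late, translation or precursor supply might lag, or screening might favour late starters. If the cause matters, measure RNA from the cluster's operons around onset.

3. What should you do before choosing?

Run one time course of all four strains in triplicate from matched inocula, without presuming the direction of any shift. Measure congeners and biomass every 12 h from 0 to 96 h and at about 18 h, extending cultures still on the rise. If timing matches, keep the shared harvest. If it differs, first try strain-specific harvests and choose on those yields.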